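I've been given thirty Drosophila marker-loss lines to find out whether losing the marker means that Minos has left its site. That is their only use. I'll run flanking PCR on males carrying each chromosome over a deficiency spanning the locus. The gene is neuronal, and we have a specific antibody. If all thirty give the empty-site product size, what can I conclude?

The other chromosome can't be supplying the band, because the deficiency removes both primer sites.

Classifying by one test does remind me of drug-site mapping, where demanding that a drug block labelling can exclude real binding sites. Such errors need a gap between the property tested and the one claimed. With Minos, that gap opens when a normal band is taken to mean a working gene, since fully excised lines can lack detectable protein.

My claim concerns only the DNA between the primers. A retained element couldn't fit in that product, and no line is being judged for function. I'll run the ordinary PCR and, given that result, report that Minos has left the site in all thirty.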